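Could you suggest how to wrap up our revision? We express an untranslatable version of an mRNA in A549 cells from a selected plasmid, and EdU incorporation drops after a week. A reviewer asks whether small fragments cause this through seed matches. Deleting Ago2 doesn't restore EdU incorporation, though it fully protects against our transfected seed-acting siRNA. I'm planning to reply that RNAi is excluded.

This pattern can arise in two ways. Your mRNA may act outside RNAi, or its fragments may use the remaining Argonautes, which repress seed targets without slicing. Your siRNA cannot distinguish these, because Ago2 deletion can stop transfected guides while leaving vector-made ones active.

I would first run two or more validated seed-acting shRNAs, plus a scrambled one, from comparable plasmids under the same week of selection. Confirm expression and calculate EdU incorporation relative to each genotype's own negative controls. Groups have had differing results, so you need this direct check in A549.

Should the shRNAs fail in the knockout while your mRNA works, tell the reviewer that the evidence weighs against RNAi. Should they stay active, or should you lack time to run them, claim only that Ago2 is dispensable and leave the mechanism open.

To go further, delete additional Argonautes, retest the shRNAs and monitor Ago4. A second cell line and sequencing of Argonaute-bound RNAs from a T6B pulldown would also help.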